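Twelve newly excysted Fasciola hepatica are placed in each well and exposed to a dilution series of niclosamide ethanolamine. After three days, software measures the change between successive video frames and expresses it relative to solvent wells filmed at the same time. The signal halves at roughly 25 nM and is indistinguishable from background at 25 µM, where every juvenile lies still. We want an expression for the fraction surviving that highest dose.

Each well holds M moving, P paralysed and D dead juveniles, totalling N. Survival is (M + P)/N, but video reveals only M and the sum P + D. With M = 0, survival is P/N, which could be anywhere from 0 to 100%. The IC50 adds no constraint on P, and paralysed juveniles can live for days at a thousand times that concentration.

A second measurement is therefore necessary. Stain the same flukes with fluorescein diacetate and propidium iodide, alongside live and killed controls, and calculate percentage viability as 100 × green-only / examined. Until then, report motility inhibition, with survival "not determined".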